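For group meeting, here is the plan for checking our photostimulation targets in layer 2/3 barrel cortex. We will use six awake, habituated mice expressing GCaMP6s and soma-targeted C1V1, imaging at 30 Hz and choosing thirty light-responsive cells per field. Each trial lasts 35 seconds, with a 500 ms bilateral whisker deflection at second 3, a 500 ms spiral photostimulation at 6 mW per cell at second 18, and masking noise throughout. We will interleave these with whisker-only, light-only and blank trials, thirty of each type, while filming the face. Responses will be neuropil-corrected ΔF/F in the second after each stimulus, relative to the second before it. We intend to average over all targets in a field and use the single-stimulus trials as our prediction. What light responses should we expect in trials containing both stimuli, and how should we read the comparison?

The two stimuli share a trial, but they are fifteen seconds apart, so we need to ask what the whisker response could still be using up when the light arrives. At a gap of tens or hundreds of milliseconds, we would expect recruited inhibition and synaptic depression to matter. At a second or two, GCaMP6s would still be partly occupied, raising our baseline and compressing the next response. With a decay constant of roughly one to two seconds, though, essentially none of that transient should remain when our baseline starts at second 17.

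Could arousal last longer? A bilateral deflection might provoke whisking, but in habituated mice that should usually settle well within the gap, and the face video will show whether it has. Masking noise and blank trials cover sound cues and spontaneous activity. The deflection also gives no information about whether light will follow, since that happens on half the trials either way.

The opsin could desensitise, but whisker input does not open C1V1, and photostimuli are at least 35 seconds apart. Any rundown, bleaching or drowsiness over the seventy-minute session should fall similarly on the interleaved conditions. Stimulating thirty cells together would deliver 180 mW, but only briefly, and any heating is matched in light-only trials. Averaging could conceal opposite changes in different cells, although we have little reason to expect either change this late.

We therefore expect, with fair confidence, that light responses in combined trials will match those in light-only trials, with the whisker-only trace contributing nothing beyond blank at second 18. We will run the plan unchanged and read the paired difference and its uncertainty across the six mice. Agreement will mean that our targets respond reproducibly fifteen seconds after a deflection, and will leave open how simultaneous sensory and optical inputs combine.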